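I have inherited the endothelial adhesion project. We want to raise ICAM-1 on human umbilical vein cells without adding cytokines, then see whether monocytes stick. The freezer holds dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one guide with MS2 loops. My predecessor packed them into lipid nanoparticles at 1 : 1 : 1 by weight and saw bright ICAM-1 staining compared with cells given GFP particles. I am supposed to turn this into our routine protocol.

Before I write anything up, do I know that this guide works? I don't. MPH has no DNA-binding domain, yet in excess it can turn on a promoter with no targeting guide. It contains part of p65, and ICAM-1 responds to NF-κB, so I take that possibility seriously. GFP particles carry no MPH and cannot expose it. A dead guide might have stained just as brightly.

The ratio therefore comes first. My starting point is 0.8 : 0.00625 : 1 by mass for dCas9-VP64, MPH and guide, or about 80 ng, 0.6 ng and 100 ng per 100,000 cells. The inherited recipe has 160 times as much MPH per unit of guide. Even a fivefold cut would leave about 30 times the starting proportion, and diluting everything would leave the proportion untouched.

This is my plan.

1. I will order a scrambled guide with the same MS2 loops and package every RNA in its own particles.
2. With dCas9-VP64 and guide fixed, I will dilute MPH from 100 ng to about 0.1 ng and include wells with none.
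3. Each dose gets both targeting and scrambled wells, with untreated cells alongside. If I can borrow a validated ICAM-1 guide, I will optimise with that.
4. I will subtract the scrambled percentage positive from the targeting percentage. I want the least MPH that brings this difference close to its peak while scrambled wells still resemble untreated ones.
5. I will co-encapsulate at that ratio, titrate total RNA and check the scrambled wells again. If they creep up, I will lower MPH first and run it alone to trace the source.

The starting ratio rests on limited work in T cell reporter lines, so my own curve decides. A new promoter, cell type or lipid mix will need a new curve. The monocytes can wait until I have a guide-dependent signal, even a modest one.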